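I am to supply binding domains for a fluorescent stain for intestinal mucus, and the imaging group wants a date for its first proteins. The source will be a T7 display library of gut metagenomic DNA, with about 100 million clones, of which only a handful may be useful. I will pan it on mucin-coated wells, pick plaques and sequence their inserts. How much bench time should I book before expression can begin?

The date depends mostly on the number of rounds. On mucin, a fucose-binding T7 clone starting at one in 10⁸ takes six or more rounds to reach about 10%. Picking after the customary three or four would probably leave me nothing to express. Rates for other binders and glycans aren't established, so I'll first dilute a known binder into insertless phage, down to that rarity, and follow it through my protocol by plaque PCR each round. I need at least six library rounds. I'll book eight, and extend the date if the control needs more.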